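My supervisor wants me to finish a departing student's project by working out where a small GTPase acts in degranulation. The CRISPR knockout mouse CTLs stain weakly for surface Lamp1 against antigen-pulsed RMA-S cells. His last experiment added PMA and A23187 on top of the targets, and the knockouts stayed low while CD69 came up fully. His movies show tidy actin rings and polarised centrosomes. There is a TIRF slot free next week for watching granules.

A GTPase makes vesicle traffic an appealing story, but would anything else look like this? Talin loss would. It leaves actin accumulation, polarisation and signalling standing while conjugation and secretion collapse. The drugs get around the TCR, but they can't hold on to a target for the cell. And he could only film pairs that formed, so the movies would hide an attachment problem.

The microscope can wait. Above all, I need to split his Lamp1 signal into what the drugs evoke and what the targets add.

First, I'll set up resting cells, drugs only, targets only and the combination, and read Lamp1 and CD69 at 90 minutes. Starting doses are 10 ng/mL PMA and 1 µM A23187, with an antigen dilution series and 10 µg/mL LFA-1-blocking antibody alongside isotype.

Second comes the arithmetic, which is the combination minus drugs only. If that alone shrinks, I lean towards contact. If drugs-only release shrinks, I lean towards secretion, assuming control release is convincingly above resting. Not every lab sees the same pattern, so my controls must show me that it applies here. I'll check target ICAM-1 too, since an antibody that does nothing wouldn't clear other integrins.

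Third, I'll dye CTLs and targets separately, mix them 1:1, spin at 100 × g, incubate, and take them up in 2% paraformaldehyde. Dividing double positives by every T cell event counts the failures his movies missed.

Fourth, I'll ask whether ICAM-1 boosts the response to peptide-MHC beads. It has to sit on the same bead, and a lost boost would point at LFA-1.

Fifth, if integrins are involved, I'll distinguish sticking to ICAM-1 from tugging on DNA tension probes, without overselling force as an independent cause.

Intact contact would justify the TIRF booking. Today I can only claim that efficient target-induced degranulation needs this GTPase even after TCR bypass, whether through adhesion, granule delivery or fusion.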